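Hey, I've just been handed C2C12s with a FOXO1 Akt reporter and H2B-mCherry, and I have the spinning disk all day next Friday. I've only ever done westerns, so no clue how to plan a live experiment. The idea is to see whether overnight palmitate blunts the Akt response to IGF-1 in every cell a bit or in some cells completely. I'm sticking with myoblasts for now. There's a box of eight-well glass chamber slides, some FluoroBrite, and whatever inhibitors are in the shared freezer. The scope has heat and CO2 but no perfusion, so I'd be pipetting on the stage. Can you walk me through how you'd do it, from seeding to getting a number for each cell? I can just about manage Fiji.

1. On Wednesday, seed 5,000 cells per fibronectin-coated well, including a practice slide.
2. On Thursday, give half 0.25 mM BSA-complexed palmitate and half matched BSA for 16 hours.
3. On Friday, starve for three hours in 200 µL FluoroBrite with glutamine, maintaining treatments.
4. Image both channels at 20x every three minutes. After 30 minutes, gently add 100 µL warm 3x stimulus and continue for three hours. Give each group vehicle, 5 or 50 ng/mL IGF-1 (final), or 50 after an hour's 1 µM MK-2206.
5. Track H2B nuclei with Fiji's TrackMate, excluding dying cells. Score each cell's median fractional drop in background-subtracted nuclear reporter intensity over a window where MK-2206 wells stay near baseline, perhaps 90 to 180 minutes. First-hour export isn't always Akt-specific, and those wells will show whether it is in C2C12s.

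A shifted histogram suggests uniform blunting, while a second peak matching MK-2206 suggests complete nonresponders. Confirm on two more days.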